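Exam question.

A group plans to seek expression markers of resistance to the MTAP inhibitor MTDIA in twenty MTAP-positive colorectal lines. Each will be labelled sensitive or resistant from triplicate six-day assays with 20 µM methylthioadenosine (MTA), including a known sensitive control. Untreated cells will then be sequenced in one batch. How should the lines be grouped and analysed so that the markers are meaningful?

Model answer. The analysis rests on labels assigned at a single moment to cases that may move at different speeds. Such a snapshot confuses how soon something responds with whether it can. In rat brain slices, the capacity to weaken synapses develops over hours after cutting, and more slowly in aged tissue. Testing both ages equally early shows a deficit that later largely disappears.

Any slow colorectal lines would, like the aged slices, be placed in the incapable group. Resistance would be overestimated, and its supposed markers might really mark delay. The control cannot reveal this, since it vouches only for its own speed.

The evidence comes from a few prostate lines, which can appear resistant at six days and have nanomolar IC50s at twelve, perhaps through temporary upregulation of MTAP. Colorectal lines therefore need checking before they are grouped. Expose them for at least twelve days with added MTA, feeding every 48 hours and replating to keep controls growing. Calculate IC50s against MTA-only controls on days 4, 8 and 12, going on longer where values are still declining. Analyse early and late responders separately, and admit to the resistant group only lines that never respond.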